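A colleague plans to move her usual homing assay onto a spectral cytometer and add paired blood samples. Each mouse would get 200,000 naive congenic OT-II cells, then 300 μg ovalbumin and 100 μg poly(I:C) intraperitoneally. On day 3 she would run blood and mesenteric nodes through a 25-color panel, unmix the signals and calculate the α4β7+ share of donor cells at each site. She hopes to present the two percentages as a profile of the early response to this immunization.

The plan needs a second transfer dose. With this immunization, 50,000–200,000 OT-II cells produce a higher α4β7+ donor fraction in day 3 mesenteric nodes than 5,000 cells do. The cause is unknown, but the difference is in the cells before they reach any instrument, and a spectral cytometer will record it too. Her node percentage would describe her chosen cell number as well as her immunization.

She should not move every mouse to 5,000 cells, since that leaves too few donor cells in day 3 blood to phenotype. A compromise of 50,000 still produces the early rise. Comparing doses on day 5 would also fail, because the fractions are similar by then. I recommend the following steps.

1. Keep the 200,000-cell group, and use it for both blood and nodes.
2. Give another group 5,000 cells from the same preparation.
3. Immunize both groups identically and in the same session.
4. Collect mesenteric nodes from both on day 3. Acquire as much of each low-dose sample as possible, since donor cells will be scarcer.
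5. Apply the same panel, unmixing and gates throughout, and calculate the α4β7+ percentage of donor cells for each mouse.
6. Subtract the mean node percentage at 5,000 cells from the mean at 200,000. Calculate a 95% Welch confidence interval, counting each mouse as one observation.

This comparison measures the dose effect in nodes only. She must not subtract it from the blood percentages or use it to rescale them, even though the blood and nodes come from the same animals.

With the extra group added, she should go ahead. Her report should give the blood values unadjusted and labeled as coming from a 200,000-cell transfer, alongside the node difference, its interval and both transfer sizes.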